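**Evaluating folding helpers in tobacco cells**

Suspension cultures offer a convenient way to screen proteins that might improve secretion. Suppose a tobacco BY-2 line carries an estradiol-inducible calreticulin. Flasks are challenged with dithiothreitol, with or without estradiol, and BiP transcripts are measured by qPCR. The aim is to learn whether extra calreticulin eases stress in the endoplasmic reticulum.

Challenge the parental culture with and without estradiol too, in the same run, before allotting flasks to unstressed controls. Otherwise, any action of the inducer is credited to calreticulin. In Arabidopsis lacking an estradiol-inducible construct, estradiol can dampen MEcPP-triggered stress markers without reducing the metabolite. That evidence is narrow and may not extend to tobacco or dithiothreitol, which the parental flasks will test.

Express each result as Ct(reference) − Ct(BiP). Subtract the parent's mean change with estradiol from the transgenic culture's, and report this genotype × estradiol interaction with its confidence interval.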